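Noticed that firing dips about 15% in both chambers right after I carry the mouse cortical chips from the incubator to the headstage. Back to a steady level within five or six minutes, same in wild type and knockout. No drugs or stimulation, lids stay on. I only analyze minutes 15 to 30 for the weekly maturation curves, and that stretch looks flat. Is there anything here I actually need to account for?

No, your protocol already takes care of it. A small dip after carrying a chip is normal, usually from the movement and a brief change in temperature and CO2. Yours settles about nine minutes before your analysis starts, the window itself is flat, and both genotypes behave alike, so there is nothing to correct for.

Just keep the routine consistent from week to week:

- Start the clock when the chip goes on the headstage, so minute 15 always means the same thing.
- Record at the same interval after feeding, ideally about a day, since a medium change can shift firing for hours.

For the methods, it's enough to say that chips equilibrated on the headstage for 15 minutes and activity was analyzed over the following 15.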